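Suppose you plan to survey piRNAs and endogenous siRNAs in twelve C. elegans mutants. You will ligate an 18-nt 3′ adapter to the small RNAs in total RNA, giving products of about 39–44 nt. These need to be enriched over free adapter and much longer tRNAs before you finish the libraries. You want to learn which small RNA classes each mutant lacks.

Must you cut gels? No. Standard SPRI beads cannot resolve these lengths, but at 7.5% PEG, isopropanol makes capture adjustable, with shorter strands needing more.

How would you select the products? Remove long RNA at a concentration between the half-recovery points, trying 41%. Bring the supernatant to 54.5% with fresh beads, which leaves most adapter behind.

What should you check? Exact RNA recoveries remain unknown, so measure wanted and unwanted fragments separately at 38%, 41% and 44% with your buffer and beads. If purity and yield suffice, use beads throughout.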